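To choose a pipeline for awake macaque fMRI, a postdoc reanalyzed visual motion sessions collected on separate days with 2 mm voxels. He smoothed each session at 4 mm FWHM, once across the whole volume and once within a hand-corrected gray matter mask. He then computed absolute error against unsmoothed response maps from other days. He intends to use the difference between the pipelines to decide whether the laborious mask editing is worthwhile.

Using other days as the reference is sound, but this difference cannot tell him what the masks contribute. Macaque cortex is only about one of his voxels thick. Masking removes much of each neighborhood, and in an ideal flat sheet at these settings, the effective number of voxels averaged drops to about a third. Lower error might therefore be available from a smaller ordinary kernel, with no editing at all.

He can test that directly. For every cortical voxel, normalize the smoothing weights to sum to one and calculate N = 1/Σw². If the pipeline resamples, send many unit-variance white noise images through all of it and use the reciprocal of their output variance. For each animal, find the unmasked width giving the same median N, and see whether real residual variance also roughly agrees.

Repeat at several widths and graph error against N, including a condition without smoothing to show whether either filter helps at all. The masks earn credit where their error is lower at equal N. How much benefit will remain is unknown until he looks.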